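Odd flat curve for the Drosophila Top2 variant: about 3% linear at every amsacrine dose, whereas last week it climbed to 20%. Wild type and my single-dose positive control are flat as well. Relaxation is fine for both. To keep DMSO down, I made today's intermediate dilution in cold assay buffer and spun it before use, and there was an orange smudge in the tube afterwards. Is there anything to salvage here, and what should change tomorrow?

The orange smudge was almost certainly your amsacrine. It is poorly soluble in cold, near-neutral buffer, so it precipitated in the intermediate and the spin removed it. That explains both enzymes sitting at a background of about 3% while relaxing normally, and the flat positive control too, provided it came from the same intermediate.

The dose response can't be salvaged, because you don't know what concentrations the reactions received. Record it as a failed drug dilution that says nothing about the variant's sensitivity. You can keep the relaxation results as evidence that both enzymes are active, and last week's curve still stands. Discard the intermediate, but the original DMSO stock should be fine.

Tomorrow, bring that stock to room temperature, vortex it and check for crystals. Make the whole dilution series in neat DMSO and add each directly to the reaction at room temperature, mixing immediately and adding enzyme last. Using 0.5 µL of a 40-fold stock in 20 µL gives 2.5% DMSO, which Top2 generally tolerates. If you need 1%, use 0.5 µL of a 100-fold stock in 50 µL. Match DMSO in every tube, including the no-drug control, and hold a mock reaction at the top dose up to the light to check that it stays clear.

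Before committing much variant protein, run wild type with DMSO alone, last week's best amsacrine dose and 100 µM etoposide from its own stock. If both drugs work, go ahead with the full curves. If only etoposide works, make fresh amsacrine from powder.

If neither works, or today's positive control was actually prepared separately, look at the trapping steps, which relaxation doesn't test. Confirm that you used last week's enzyme amount, since cleavage needs much more than relaxation. Add SDS while the reactions are still warm and before any EDTA or salt, which allow resealing, and use fresh proteinase K so that the cleaved DNA runs as a clean linear band.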